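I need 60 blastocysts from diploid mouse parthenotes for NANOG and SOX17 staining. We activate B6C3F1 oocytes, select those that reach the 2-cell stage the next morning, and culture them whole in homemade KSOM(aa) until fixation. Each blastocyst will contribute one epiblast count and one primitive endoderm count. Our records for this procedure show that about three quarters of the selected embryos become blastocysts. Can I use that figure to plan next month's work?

Yes, you can. KSOM(aa) becomes a concern when parthenotes are also separated into single blastomeres at the 2-cell stage. Those halves can largely fail despite good growth of intact embryos, and they call for a pilot in commercial human IVF media. Your embryos stay whole, so your records describe the very material you will culture.

Keep your medium. You need about 60/0.75 = 80 selected 2-cell embryos, plus a margin for batch variation and staining losses. Divide that total by your usual fraction of oocytes becoming diploid 2-cell embryos to get the number to collect.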